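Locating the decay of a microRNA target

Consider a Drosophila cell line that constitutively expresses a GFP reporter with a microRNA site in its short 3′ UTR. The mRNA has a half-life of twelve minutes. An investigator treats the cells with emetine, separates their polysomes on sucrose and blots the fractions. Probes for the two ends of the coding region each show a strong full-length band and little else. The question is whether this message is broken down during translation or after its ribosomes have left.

This blot cannot decide, because continual synthesis keeps intact mRNA far more abundant than its fragments. Stop transcription for about one half-life before freezing the ribosomes. Here, add actinomycin D to 5 µg/mL, wait twelve minutes, then add emetine to 100 µg/mL and harvest ten minutes later. The wait costs about half the full-length signal, but fragments gain in proportion as transcripts enter decay unreplaced. Shortened polysomal RNA detected only by the 3′ probe supports 5′ to 3′ decay behind ribosomes. This timing has limited support, so also try a shorter wait alongside emetine alone.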